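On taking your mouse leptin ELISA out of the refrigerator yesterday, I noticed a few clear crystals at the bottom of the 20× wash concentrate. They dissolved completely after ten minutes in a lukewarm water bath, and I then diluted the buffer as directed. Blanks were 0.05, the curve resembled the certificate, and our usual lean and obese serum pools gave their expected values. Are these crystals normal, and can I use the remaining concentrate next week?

Yes, the crystals are normal, and you can use the remaining concentrate next week, provided it is within its expiry date. Salts in a 20× wash buffer often crystallize in the cold, and gentle warming until they dissolve is the right remedy. Your low blanks, expected curve and on-target serum pools all show that yesterday's run worked properly.

For the next run:

- Store the concentrate tightly capped at the temperature on the label, and expect that crystals may form again in the refrigerator.
- Take it out about 30 minutes early. If crystals remain, repeat the lukewarm bath and swirl until it is clear.
- Dissolve everything before measuring any out, because pouring liquid off the crystals changes the strength of both that portion and the remainder.
- Dilute only what you need, for example 25 mL of concentrate plus 475 mL of deionized water, and use it at room temperature.

You would only need a replacement if the concentrate developed cloudiness, visible growth or a deposit that would not dissolve on warming.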